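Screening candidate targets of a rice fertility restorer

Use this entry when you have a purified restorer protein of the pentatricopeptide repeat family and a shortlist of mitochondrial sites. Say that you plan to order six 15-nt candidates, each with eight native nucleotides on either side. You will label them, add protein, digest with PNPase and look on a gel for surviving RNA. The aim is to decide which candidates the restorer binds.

1. Order each candidate ending 0–1 nt after the site, as well as the otherwise identical version with its 8-nt tail. PNPase can destroy a short, tailed site despite real binding, so tailed RNAs alone could hide a target.
2. Run each pair side by side. The effect of trimming varies between laboratories and needs checking with your restorer.
3. Bind trace labelled RNA to 1.2 µg protein in 14 µL of PNPase buffer, containing 2 mM each of MgCl₂ and sodium phosphate, for 20 minutes on ice. Digest with 0.2 µg PNPase for 30 minutes at 25°C.
4. Score full-length survival on a 20% denaturing gel against protein without PNPase, because preparations can carry nucleases.
5. Include equal-mass BSA and nonbinding RNA controls. Survival in either means the assay needs adjusting before protection counts as specific.
6. Use the trimmed design if it alone survives. Keep the tailed design if it survives or leaves a protein-dependent fragment.
7. If both vanish, keep the candidate, since failed protection cannot exclude binding. Confirm binding by gel shift, then try a longer site or less enzyme.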